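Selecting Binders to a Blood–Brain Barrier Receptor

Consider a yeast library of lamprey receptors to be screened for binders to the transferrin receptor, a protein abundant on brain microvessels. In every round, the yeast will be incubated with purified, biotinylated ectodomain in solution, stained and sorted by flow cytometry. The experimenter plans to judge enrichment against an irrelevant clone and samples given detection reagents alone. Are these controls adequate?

They are. Extra precautions are needed when a pool raised and sorted against brain microvessel membranes is panned on cultured cells. Such a pool can favor decellularized matrix over the cells while still outperforming an irrelevant clone, and it calls for subtraction on matrix in each round.

Here, however, the only target offered is a purified protein in solution. There is no matrix or decellularized surface to capture yeast. Use the irrelevant clone to set background, watch the reagent-only samples for clones that bind the stain, and sort the displaying, antigen-positive yeast as planned.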